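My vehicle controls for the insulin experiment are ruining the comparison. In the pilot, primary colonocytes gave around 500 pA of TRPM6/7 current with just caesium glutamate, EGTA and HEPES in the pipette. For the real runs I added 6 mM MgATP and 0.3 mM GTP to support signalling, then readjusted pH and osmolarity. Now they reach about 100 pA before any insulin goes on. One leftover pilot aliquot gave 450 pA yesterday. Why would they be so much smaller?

The MgATP is very probably inhibiting your channels. Your pilot solution washed magnesium out of the cells, letting the current run up fully. Adding 6 mM MgATP supplies roughly 0.5 to 0.8 mM free magnesium, which EGTA barely buffers, and MgATP itself also inhibits the current. Native TRPM6 gives only partial protection, so losing most of the current at 6 mM is plausible even in cells rich in it. Yesterday's 450 pA argues that the cells and rig are fine.

I'd drop to 1 to 2 mM MgATP, keep the GTP, and bring calculated free magnesium to about 0.2 mM with a little Na2ATP, using MaxChelator. Recheck the pH afterwards. That should recover much of the current while still supporting kinases, but confirm signalling with a positive control. Avoid returning to zero ATP, since insulin signalling needs it and a fully activated current leaves little room for an increase.

Sensitivity may vary between cell types, so first interleave a few cells each with the pilot, present and reduced MgATP solutions on one day, all with the same vehicle. Compare pA/pF at +80 mV once the current plateaus. Recovery as MgATP falls would confirm it. If even the pilot solution gives small currents with vehicle present, test the vehicle, especially if it is acidified or contains preservative. Base your cell numbers on the amplitude and scatter in the final solution.

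If the current remains too small, pretreat intact cells with insulin or vehicle and compare them early after break-in, or use perforated patch to preserve signalling. A stable 100 pA may also be usable if each cell serves as its own baseline.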